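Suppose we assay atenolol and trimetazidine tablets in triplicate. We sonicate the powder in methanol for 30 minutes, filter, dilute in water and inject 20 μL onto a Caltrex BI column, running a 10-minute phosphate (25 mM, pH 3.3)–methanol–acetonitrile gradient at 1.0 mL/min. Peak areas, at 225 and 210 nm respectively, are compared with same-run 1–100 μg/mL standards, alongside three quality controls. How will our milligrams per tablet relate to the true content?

Each drug first spends 30 minutes in methanol that gradually warms in the bath. Incomplete extraction or degradation would lower the result, but both dissolve adequately from finely ground tablets, and atenolol's amide needs much harsher conditions to break down appreciably. Both pass through the filter in solution and remain dissolved on dilution with water.

On the column, the molecules meet pH 3.3 buffer, where a small preparation error might alter their charge and retention. Atenolol, with a pKa near 9.6, stays fully protonated. Trimetazidine also remains cationic, although a 0.2 unit shift could slightly change its second protonation. That might move its peak a little, but would scarcely change the area.

In the detector, a flow error of 0.01 mL/min changes residence time, and hence area, by about 1%, while a 1 nm offset modestly changes absorptivity. The standards experience the same conditions, so these effects cancel.

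The measured milligrams per tablet should therefore match the true content closely, to within roughly 2–3%, for dilutions within the calibration range. Trimetazidine should be expressed on the same basis as its label, normally the dihydrochloride.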